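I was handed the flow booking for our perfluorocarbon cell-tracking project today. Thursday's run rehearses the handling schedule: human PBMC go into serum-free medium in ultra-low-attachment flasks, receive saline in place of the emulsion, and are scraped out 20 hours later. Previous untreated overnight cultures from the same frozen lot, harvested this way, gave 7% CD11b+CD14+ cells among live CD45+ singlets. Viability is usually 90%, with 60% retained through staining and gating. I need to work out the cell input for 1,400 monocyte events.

First I must check that my baseline comes from cells treated like the ones I will measure. It would mislead me if Thursday's cells spent the night with perfluorocarbon, since that can cut the apparent monocyte frequency around tenfold with no warning from viability. The suspected reasons, extra sticking and CD14 internalization, both depend on exposure to the emulsion.

These flasks get saline. Whatever ordinary culture and scraping do to monocytes is already included in the 7%, which comes from the same lot and harvest procedure. I can use that number directly.

The minimum is therefore 1,400 / 0.07 = 20,000 live CD45+ singlets. I will allow my normal twofold cushion for differences between thaws, making 40,000. Working back through viability and handling losses gives 40,000 / (0.90 × 0.60), or about 74,000 cells, which I will round to 100,000 per tube for easy pipetting.

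I will set the instrument to stop at 1,400 events in the monocyte gate and book a standard slot.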